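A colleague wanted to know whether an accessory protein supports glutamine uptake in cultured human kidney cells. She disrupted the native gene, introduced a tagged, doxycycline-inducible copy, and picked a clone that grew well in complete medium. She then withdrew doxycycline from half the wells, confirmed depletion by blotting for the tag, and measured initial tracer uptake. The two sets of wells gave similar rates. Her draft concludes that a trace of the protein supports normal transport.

The word "normal" is unsupported, because every well contained engineered cells. The induced copy may be too scarce or too hindered by its tag to replace the native protein. In that case she has compared two deficient cultures, and the plentiful glutamine in complete medium could explain their healthy growth.

She should repeat the assay with the original, unedited cells alongside, at matched density, treating both lines with and without doxycycline. Using uptake per cell, she should first divide the induced clone's rate by the treated parent's rate. Only then should she divide the withdrawn clone's rate by the induced clone's rate. If doxycycline leaves the parent unaffected, multiplying these gives the proportion of normal uptake remaining. All three estimates need confidence intervals.

A low first ratio would change her conclusion to an impaired clone with no detectable additional effect of withdrawal. Other clones, a tag-only control and a native-protein blot would help explain it. A ratio near one would validate her comparison, though the protein could still be redundant or uninvolved.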